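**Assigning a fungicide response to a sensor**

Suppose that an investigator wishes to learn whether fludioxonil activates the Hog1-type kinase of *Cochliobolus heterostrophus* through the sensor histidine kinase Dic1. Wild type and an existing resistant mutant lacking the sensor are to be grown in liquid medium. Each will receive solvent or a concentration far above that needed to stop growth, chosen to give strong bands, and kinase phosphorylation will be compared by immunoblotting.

The concentration chosen for strong bands is the weak point. In this fungus, high fungicide doses cause phosphorylation even when the sensor is absent, for reasons that remain uncertain. A band in the mutant therefore cannot exclude a role for Dic1.

The same difficulty arises in 18-hour *Aspergillus fumigatus* mycelium exposed for 15 minutes. Its ΔnikA mutant induces downstream genes incompletely at 10 µg/mL, yet fails to induce them at 0.1 or 1 µg/mL, where wild type responds. The useful range must be located afresh for another species.

Expose both strains to solvent, the intended concentration, and tenfold and hundredfold dilutions. Follow phosphorylation and at least one target transcript over time, so that delay is not mistaken for absence. Refer each strain to its own solvent control and to untreated wild type, because baselines can differ.

A mutant that stays silent throughout, while wild type responds, justifies the original dose. One that matches wild type down to the point where both stop responding shows that the sensor is unnecessary. When the mutant responds only at the highest concentration, judge dependence at the lower ones that still activate wild type.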